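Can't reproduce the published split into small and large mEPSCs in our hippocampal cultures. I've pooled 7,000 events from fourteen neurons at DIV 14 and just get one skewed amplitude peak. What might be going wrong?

Quite possibly nothing is wrong. A single right-skewed peak is the usual mEPSC amplitude distribution in hippocampal cultures. If your cells do have two classes, though, pooling could hide them, because neurons differ in mean amplitude and recording quality.

Plot each neuron separately first, using 1 to 2 pA bins and also log amplitude. Avoid relying on R's default `vioplot`, which can smooth two close peaks into one even with thousands of events. Around 500 events per cell should reveal a clear split. Compare one and two lognormal components, since Gaussian fits will invent a second population to explain the skew.

Next, consider dendritic filtering and series resistance, which blur amplitudes. Replot only fast events, with rise times under about 1 ms, from stable recordings below about 20 MΩ. Also check whether the published small peak clears your detection threshold, typically three to four times the RMS noise. If not, you need quieter recordings.

Then compare methods, especially culture age, density, temperature and any treatment. Large events can depend on mature synapses or particular inputs, such as mossy fibres onto CA3 cells. Record a few cells under their exact conditions, including TTX and GABA-A blockade.

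If individual cells still show no evidence of two peaks, report that with per-cell cumulative distributions, and ask the authors for a raw trace to run through your detection.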